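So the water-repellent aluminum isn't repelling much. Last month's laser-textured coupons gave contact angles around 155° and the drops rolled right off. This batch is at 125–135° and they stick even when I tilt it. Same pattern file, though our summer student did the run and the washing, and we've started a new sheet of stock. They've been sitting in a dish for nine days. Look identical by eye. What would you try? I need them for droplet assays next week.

My best bet is that the texture is fine and the surface chemistry is lagging. Freshly lasered aluminum is hydrophilic and becomes repellent as it adsorbs airborne organics over days to weeks. Nine days can leave it at this sticky stage, especially in a clean, covered dish. Next I'd suspect the wash, since detergent leaves a wetting film and hot water converts the oxide to a hydrophilic hydroxide. Third is shallower texture, perhaps because the new sheet has a different thickness and nobody refocused.

Ask the student to walk you through the run and wash, and check the sheet's thickness and alloy. Meanwhile, rinse two coupons in cool deionized water and then isopropanol, and bake them in air at 120 to 150 °C overnight, up to 24 hours. If 10 µL drops roll off below about 10° of tilt once they've cooled, treat the rest likewise. A well-used oven often works best because it supplies the organics.

Given your deadline, I'd coat two others in parallel. Soak them in about 10 mM stearic acid in ethanol for an hour, rinse with ethanol and dry at 80 °C for 30 minutes. If your droplets contain surfactant or solvent, a brief plasma clean followed by fluorosilane vapor is the better choice. Only use plasma if you're coating afterward, as it strips the repellent layer.

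If even the coated coupons pin drops, compare old and new by SEM or profilometry, because the roughness that matters is invisible by eye. Then rerun at corrected focus, on old stock if any remains, and coat straight away, which should give you usable coupons within two days.

Test the winner with your actual assay liquid, since proteins can stick where water rolls off.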